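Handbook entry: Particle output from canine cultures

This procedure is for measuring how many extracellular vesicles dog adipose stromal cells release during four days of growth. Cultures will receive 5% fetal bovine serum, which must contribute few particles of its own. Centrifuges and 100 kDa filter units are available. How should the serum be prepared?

1. Avoid the filters. They remove most serum protein and slow human adipose stem cells, in my view through growth factor loss.
2. Hold serum in 10% polyethylene glycol (PEG) 6000 overnight at 4°C, then spin for 30 minutes at 1,500 × g. This clears particles comparably while sparing more protein.
3. Use the sterile-filtered supernatant at 5%.
4. Compare cell counts against untreated serum and run a PEG-only control, as dog cells may respond differently.
5. If both pass, adopt the batch. Otherwise, ultracentrifuge diluted serum.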